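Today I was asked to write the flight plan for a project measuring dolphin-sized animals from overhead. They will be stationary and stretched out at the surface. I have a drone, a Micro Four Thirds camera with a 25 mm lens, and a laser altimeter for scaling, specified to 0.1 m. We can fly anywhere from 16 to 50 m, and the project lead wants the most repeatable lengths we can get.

I'm tempted to get close, but any percentage error in height goes straight into length. With tilt and false readings over water, I should allow 0.3–0.4 m, whatever the specification says. That's around 2% at 16 m, more than pixels or posture contribute for straight animals. Climbing dilutes it, so I'll start at 45 m, expecting a third to a half of the spread and similar average accuracy. The evidence for that ratio is slim, so I'll check it with separate hovers over a known length at several heights.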